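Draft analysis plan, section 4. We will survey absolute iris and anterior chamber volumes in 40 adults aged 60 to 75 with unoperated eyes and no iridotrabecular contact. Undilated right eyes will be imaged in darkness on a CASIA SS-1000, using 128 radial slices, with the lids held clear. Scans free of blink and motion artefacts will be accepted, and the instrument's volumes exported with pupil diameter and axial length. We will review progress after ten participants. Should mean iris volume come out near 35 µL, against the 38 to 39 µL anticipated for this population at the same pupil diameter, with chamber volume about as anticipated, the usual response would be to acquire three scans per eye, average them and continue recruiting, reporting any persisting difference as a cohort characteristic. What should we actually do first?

Averaging three scans helps only if the shortfall is random scan noise, and a mean over ten eyes already suppresses much of that. Pupil size is matched, the lids are clear, and blink and motion artefacts are excluded, so none of those is a good explanation. Sampling could contribute: assuming a typical standard deviation of 4 to 5 µL between people, the gap is a little over two standard errors. That is too little to establish a cohort difference, but enough to look into.

What the plan never checks is whether the software has outlined the iris correctly. An artefact-free image can still be badly traced, and the same error would recur in all three scans and all 40 participants. A general scaling fault is unlikely with chamber volume as anticipated, but that agreement does not validate the iris. The chamber is bounded by the front of the iris, whereas iris volume also depends on its back surface and root, where the signal is weaker and the boundary harder to place. Assuming an iris area of about 100 mm², tracing that surface just 35 µm too far forward would remove 3.5 µL and leave chamber volume untouched. This is a risk rather than a diagnosis, but it matters for a survey of absolute volumes.

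So first reopen the ten existing scans. Have a grader, masked to the exported and anticipated values, check the scleral spurs and iris boundaries, correct them where needed, and compare the recomputed volumes with the automatic ones eye by eye. This requires no further visits. If volumes shift systematically, use corrected tracing for all 40. If they hold, continue with single scans and report the result with its confidence interval. I am confident that this is the right first step, although I cannot tell whether it will close the gap.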